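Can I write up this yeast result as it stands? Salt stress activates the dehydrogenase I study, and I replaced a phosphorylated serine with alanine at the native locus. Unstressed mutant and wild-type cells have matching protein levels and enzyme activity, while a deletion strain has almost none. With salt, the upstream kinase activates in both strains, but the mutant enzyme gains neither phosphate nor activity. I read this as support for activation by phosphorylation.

Your reading is sound. A missing response misleads when the substitution has already disabled the enzyme at rest. That is reportedly the case for alanine at Ser-505 of phospholipase D1, where glutamine is used because it keeps basal activity.

Your unstressed mutant works as well as wild type at the same protein level, and the deletion strain shows that this activity belongs to your enzyme. Alanine is therefore suitable, and you have no need for a glutamine strain. Write it up, showing the absolute activities alongside the fold changes.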